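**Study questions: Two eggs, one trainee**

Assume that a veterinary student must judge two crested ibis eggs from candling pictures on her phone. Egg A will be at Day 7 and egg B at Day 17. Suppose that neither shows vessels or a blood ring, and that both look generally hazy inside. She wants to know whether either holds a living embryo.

**1. The poultry rule would reject both for lacking vessels. What is wrong with that?**

It ignores age, since ibis vessels are seen at roughly Days 13–20. It also skips a strong indicator, the boundary of the air cell at the blunt end. She should grade that first, with sharpness favoring life, and weigh it alongside vessels and the sharp-end shadow, which is encouraging when clear-edged and dark throughout.

**2. If both boundaries are blurred, do they mean the same thing?**

They do not. Sharpening takes place from Day 7 to Day 12, so A could be perfectly healthy. B is well past that stage, and its blur favors death or infertility.

**3. What should she do with each egg?**

Both go back into the incubator, because a beginner's call is wrong about once in five or six tries. A continues with daily photographs. B is recandled tomorrow for lack of growth, shifting shadows and fluid entering the air cell on tilting, and is removed only once that examination supports failure.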